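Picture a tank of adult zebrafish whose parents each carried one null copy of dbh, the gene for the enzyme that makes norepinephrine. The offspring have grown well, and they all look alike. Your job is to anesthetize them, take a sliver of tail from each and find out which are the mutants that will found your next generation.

Use buffered tricaine at 0.08 mg/ml, beginning with the very first animal. Why? Because the familiar 0.16 mg/ml is often lethal to adult homozygotes, and half that lets them live. You might hope to start normally and adjust, but three quarters of these fish are not homozygous mutants. Their easy recoveries reassure you until you lose one that is. Be patient if they go under slowly, and leave the bath alone. This is one laboratory's working value, so check your own survival by genotype. And keep carriers, because mating sometimes kills the mutants too.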